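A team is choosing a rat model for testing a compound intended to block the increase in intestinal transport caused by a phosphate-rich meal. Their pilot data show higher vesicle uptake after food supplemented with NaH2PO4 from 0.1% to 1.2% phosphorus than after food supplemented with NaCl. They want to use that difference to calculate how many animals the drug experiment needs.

The difference combines phosphate and acid effects: 355 mmol of added dihydrogen phosphate per kilogram, about 80% dissociating at blood pH, yields roughly 280 mmol of acid that NaCl lacks. Holding pH constant requires a dibasic fraction near 1/(1 + 10^(7 − pH)), about 0.6 at pH 7.2. Blend monobasic and dibasic salts accordingly, match every diet's slurry pH, and balance cations. The increase may vanish, although evidence is thin and mixed. Check by feeding base, acidic and matched diets together, then size the experiment on the matched difference, if any remains.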